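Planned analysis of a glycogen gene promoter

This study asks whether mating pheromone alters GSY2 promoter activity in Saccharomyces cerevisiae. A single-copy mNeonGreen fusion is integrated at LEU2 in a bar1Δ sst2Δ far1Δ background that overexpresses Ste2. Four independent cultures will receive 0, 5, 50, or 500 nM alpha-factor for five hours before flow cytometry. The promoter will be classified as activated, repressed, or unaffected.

Raw brightening will not count as activation. In such strains, pheromone can elevate reporter levels about three- to fourfold independently of promoter, despite FAR1 deletion and with the same dose and Ste12 requirements as real induction.

Our endpoint will be the treated/untreated ratio of F/SSC, where F is fluorescence minus treatment-matched autofluorescence and SSC is linear side scatter. Matched TDH3 and PGK1 promoter fusions, treated in parallel, must score near one. Dividing the raw GSY2 ratio by their raw ratio provides a cross-check. Corrected values clearly above or below one will prompt mRNA confirmation.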